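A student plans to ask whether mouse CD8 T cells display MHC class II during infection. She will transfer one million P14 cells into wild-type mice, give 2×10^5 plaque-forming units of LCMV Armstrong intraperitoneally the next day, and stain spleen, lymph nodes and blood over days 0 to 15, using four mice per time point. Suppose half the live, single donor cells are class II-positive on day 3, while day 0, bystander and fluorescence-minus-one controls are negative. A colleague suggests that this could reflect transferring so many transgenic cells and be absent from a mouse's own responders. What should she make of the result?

Adoptive transfer was developed to make rare antigen-specific T cells visible, using transgenic cells as stand-ins for natural responders. It relies on the property being measured surviving the increase in precursor number. One million P14 cells, with roughly 10% engraftment, exceed the few hundred endogenous gp33-specific precursors by several hundredfold. That is known to alter expansion, timing and memory differentiation, so the colleague's concern is reasonable.

The question is whether class II display depends on that excess. Surface staining is usually read as expression, which suits cells that make their own marker. Mouse T cells, unlike activated human ones, make little or no class II, and the likely source is membrane taken from antigen-presenting cells during cognate contact. This requires a T cell receptor and a presenter bearing both its ligand and class II, which endogenous responders also have. To create the result, crowding would have to switch on a process otherwise absent. Its more likely effect is competition for presenters, reducing acquisition per cell, although fewer divisions could also slow dilution of the acquired protein. Those effects could shift the percentage and timing, but are unlikely to produce half-positive cells from nothing.

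Attached presenting cells or nonspecific staining could also mislead. However, singlet gating removes most conjugates, and negative bystanders in the same infected tissue argue against general stickiness. Neither is a persuasive explanation for half the population.

She should conclude that responding P14 cells really display class II on day 3, probably by acquisition, and expect a mouse's own responders to do so too. The figure of 50% belongs to these transfer conditions. To extend the claim directly, she can stain tetramer-enriched gp33-specific cells from infected mice given no transfer, since their scarcity on day 3 could defeat ordinary staining.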